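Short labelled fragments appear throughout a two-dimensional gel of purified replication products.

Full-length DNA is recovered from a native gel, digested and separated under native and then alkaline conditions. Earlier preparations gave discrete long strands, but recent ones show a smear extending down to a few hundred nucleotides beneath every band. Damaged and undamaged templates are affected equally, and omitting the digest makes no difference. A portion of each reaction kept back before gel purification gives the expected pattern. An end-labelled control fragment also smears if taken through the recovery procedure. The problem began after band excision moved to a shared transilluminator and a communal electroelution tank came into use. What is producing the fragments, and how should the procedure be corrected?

The fragments most likely come from UV damage during band excision. A shared transilluminator may run at 254 or 302 nm, and even brief exposure of stained DNA can introduce nicks and alkali-labile lesions. The duplex holds together in the native dimension, then falls apart in alkali, giving a smear beneath every band. Nuclease contamination of the electroelution tank is the second candidate. The intact retained sample and the smeared control fragment place the damage in recovery, but do not distinguish between the two.

To separate them, take the end-labelled control through four treatments and compare equal counts on an alkaline gel:

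- Leave one portion untreated as the reference.
- Excise one on the transilluminator with the usual exposure, then recover it by a clean method that avoids the tank.
- Excise one without UV and electroelute it in the communal tank.
- Excise one without UV and recover it by the clean method.

Smearing in the second or third sample identifies the culprit, and both may contribute. If the fourth also smears, replace the shared gel buffers, stain and recovery reagents.

The best correction is to keep the preparative lane away from UV entirely. Run a guide lane alongside, cut it off, stain and mark it, then realign it to locate the band. Radiolabelled products can also be located by exposing the wrapped wet gel with alignment marks. If direct viewing is necessary, use a blue-light box with SYBR Safe or SYBR Gold.

For electroelution, use a dedicated or thoroughly cleaned tank, fresh dialysis tubing and fresh buffer containing 1 mM EDTA, and keep the run cool. Low-melting agarose with beta-agarase is a gentle alternative for long DNA. You could also digest the DNA within the slice and avoid elution altogether.

Already nicked preparations cannot give reliable strand lengths, so return to the retained portions or repeat the reactions. Confirm that the control survives the revised procedure before committing them.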